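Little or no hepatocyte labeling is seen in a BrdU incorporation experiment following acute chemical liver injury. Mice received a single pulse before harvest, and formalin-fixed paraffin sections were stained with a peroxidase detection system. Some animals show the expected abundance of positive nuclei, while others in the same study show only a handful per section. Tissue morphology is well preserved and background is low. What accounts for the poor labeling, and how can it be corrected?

The likeliest cause is failed BrdU delivery in some animals. An intraperitoneal injection can land in the gut, bladder or subcutaneous tissue unnoticed, and with a single pulse, that mouse goes essentially unlabeled. The well-labeled animals show that the reagents and staining protocol can work.

The quickest check is to stain adjacent sections for Ki67 and, if it was collected, stain small intestine from the same mice for BrdU. Abundant Ki67 with unlabeled crypts points to failed delivery. Next time, prepare BrdU fresh at 10 mg/mL in warm saline, make sure it is fully dissolved, and give 50 to 100 mg/kg two hours before harvest. Inject into the lower right abdomen with a fresh needle, and embed a piece of duodenum with every liver. Drinking water labeling at 0.8 mg/mL avoids injections, but it measures cumulative proliferation, and injured mice may drink less.

If the crypts are labeled and liver Ki67 is also low, those livers really were not proliferating. Check ALT and necrosis on H&E, since little injury suggests that the toxicant was misdosed. If injury is comparable, the pulse may have missed the peak, which falls around 36 to 48 hours after CCl4 and shifts with sex, strain and genotype. Match the animals, dose and harvest at consistent times of day, and pilot 36, 48 and 72 hours.

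Uneven fixation or DNA denaturation is the remaining possibility, especially if the failures track with a processing batch. Restain good and poor samples together using citrate heat retrieval, adding 2 N HCl for 30 minutes at 37°C and borate neutralization if needed. Standardize future fixation at about 24 hours.

No restaining will recover BrdU that was never incorporated, but you can still rescue the study by scoring Ki67 in hepatocytes across all the existing blocks.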